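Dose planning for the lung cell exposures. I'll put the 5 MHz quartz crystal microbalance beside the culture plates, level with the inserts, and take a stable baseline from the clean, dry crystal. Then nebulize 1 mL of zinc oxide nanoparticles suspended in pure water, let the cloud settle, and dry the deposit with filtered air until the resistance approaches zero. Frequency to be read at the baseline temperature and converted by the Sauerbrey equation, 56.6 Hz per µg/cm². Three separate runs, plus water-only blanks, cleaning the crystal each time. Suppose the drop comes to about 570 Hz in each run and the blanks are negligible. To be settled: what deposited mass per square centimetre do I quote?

Principle: the crystal oscillates in shear, and any material that moves with its surface adds inertia and lowers the resonant frequency. The Sauerbrey equation converts that drop to mass per area, provided the deposit is thin, firmly coupled and spread reasonably evenly over the electrode. Liquid or soft layers dissipate energy, which appears as increased resistance.

Applicability: a dried nanoparticle powder is not a continuous film, so could it give the wrong reading? It would have to be thick, loose enough to slip or rock, or concentrated on one part of the electrode. A 570 Hz drop is only about 0.01% of 5 MHz, far below the usual loading limit of roughly 2%. With zinc oxide at about 5.6 g/cm³, the load corresponds to roughly 18 nm of solid material, or some tens of nanometres as a porous layer. Particles and small agglomerates on this scale adhere strongly relative to their inertia and move with the surface. A settling cloud delivers a very large number of droplets across the electrode, so microscopic patchiness averages out. The resistance falling towards zero on drying is direct evidence that the deposit behaves rigidly. The conversion applies.

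Attribution: the suspension is in pure water, so there is no added salt to subtract, and the negligible blanks exclude appreciable residue from the water or nebulizer. Drying removes the liquid load, and reading at the baseline temperature avoids a thermal offset. The crystal sits beside the inserts at their height and samples the same cloud.

Calculation: 570 Hz divided by 56.6 Hz per µg/cm² gives 10.07 µg/cm².

Dose to quote: **about 10 µg/cm² of zinc oxide**, described as dry deposited mass measured by quartz crystal microbalance. Give the mean and standard deviation of the three runs, and multiply by the growth area for the mass per insert.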